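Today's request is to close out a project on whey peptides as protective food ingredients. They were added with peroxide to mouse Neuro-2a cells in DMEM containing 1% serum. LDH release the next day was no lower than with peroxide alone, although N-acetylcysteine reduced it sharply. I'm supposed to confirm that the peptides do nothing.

I can't confirm that yet. In SH-SY5Y cells, this medium can obscure protection that Neurobasal reveals without any pretreatment. N-acetylcysteine protects either way, so our control leaves the question open. The evidence is narrow, and I'll have to check whether it carries over to Neuro-2a.

I'll compare DMEM with cultures moved one day early into phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27 and no serum. After confirming that they tolerate it and adjusting peroxide for equal damage, I'll add peptides and peroxide together for 24 hours, trying 5 µM carnosic acid as a reference.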